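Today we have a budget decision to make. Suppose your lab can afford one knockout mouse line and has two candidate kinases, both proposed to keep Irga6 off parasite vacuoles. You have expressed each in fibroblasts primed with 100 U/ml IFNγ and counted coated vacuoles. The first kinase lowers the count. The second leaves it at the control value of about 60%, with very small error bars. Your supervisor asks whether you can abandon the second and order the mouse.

Look at the priming dose, 100 units per millilitre. Interferon determines how much Irga6 and partner protein the cell makes, and that much could swamp a kinase that works well under gentler stimulation. Then look at the readout. A vacuole can shed most of its Irga6 and still get your tick mark. Don't take comfort from the 60%, because counts can plateau well short of 100%. Small error bars solve neither problem.

So hold the order and, above all, bring the dose down. Give control cells 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml for 24 hours, and measure Irga6 abundance and loading. Pick doses where loading is still climbing, including the lowest with dependable signal. That may be hundreds of times below your usual dose, which you keep for comparison. At each, run both kinases, their inactive mutants and empty vector, checking that Irga6 expression matches.

Next, measure brightness. Find vacuoles by phase contrast, so the dim ones get included. Start with 20 to 40 per condition per experiment, hold the exposure fixed and unsaturated, and subtract background. Plot the distributions beside your counts. For each dose and experiment, take one minus the ratio of mean active intensity to mean control intensity, and estimate confidence intervals across experiments.

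Also probe Irga6 with a phosphospecific antibody validated in cells lacking Irga6, since modification can show where loading looks normal. If you have a known partial inhibitor, use it to confirm sensitivity.

Now you can decide. An activity-dependent reduction that fades with rising interferon keeps candidate two in contention, although it probably could not alone explain strong inhibition at high doses. Unchanged intensity throughout the responsive range justifies dropping it. The evidence for such masking is narrow, and swamping is an unproven explanation, so let your own curve set the doses.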